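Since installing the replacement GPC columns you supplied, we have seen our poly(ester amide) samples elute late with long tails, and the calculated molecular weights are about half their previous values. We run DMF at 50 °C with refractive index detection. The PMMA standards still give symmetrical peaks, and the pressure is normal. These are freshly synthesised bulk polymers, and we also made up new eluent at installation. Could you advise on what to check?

Please check first whether the new eluent contains the same salt as before. Without it, poly(ester amide)s can adsorb to the packing, eluting late with tails and low apparent molecular weights, while PMMA looks normal.

Make up fresh HPLC-grade DMF with your previous additive, or about 0.05 M LiBr, and equilibrate overnight at low flow, purging the detector reference cell. Dissolve samples in this eluent, recalibrate, and inject a previously measured batch. If it returns to its old value, the eluent was responsible. If only the new batches read low, check their synthesis.

Should tailing persist, try the old columns with the same eluent, if you still have them. Good peaks there would implicate the new packing, so send us both chromatograms and we can discuss a more suitable column.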